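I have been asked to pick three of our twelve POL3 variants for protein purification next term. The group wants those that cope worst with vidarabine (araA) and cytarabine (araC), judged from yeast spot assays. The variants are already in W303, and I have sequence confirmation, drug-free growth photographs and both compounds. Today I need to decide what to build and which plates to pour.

My shortlist will only mean something if the drugs reach the polymerase as triphosphates. Yeast barely performs the first phosphorylation, so unmodified variants could all look tolerant.

My first thought was the hENT1 transporter plus deoxycytidine kinase. But native uptake suffices on the right medium, and that kinase handles araA poorly. I would spend a gene on transport and risk an uninformative araA ranking.

I will instead integrate two human kinases at LEU2: adenosine kinase (ADK) for araA and deoxycytidine kinase (DCK) for araC. The plates must be defined medium without thiamine, adenine, uracil and leucine, so I also need to repair ade2 and ura3.

Before ranking anything, I will titrate from around 10–20 μM on the engineered parent, a kinase-free strain and an engineered Pol δ proofreading mutant, following threefold spots for five days. That range is only a starting guess. I want a dose that spares the parent and inhibits the mutant.

Finally, I will blot for both kinases, or we might purify a variant whose strain merely activates more drug.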